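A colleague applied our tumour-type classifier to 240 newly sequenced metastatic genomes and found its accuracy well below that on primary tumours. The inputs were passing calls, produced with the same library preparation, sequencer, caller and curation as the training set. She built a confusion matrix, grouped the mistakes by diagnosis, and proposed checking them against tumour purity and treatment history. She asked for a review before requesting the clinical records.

Her plan is sound. A different first step would be warranted if a model trained on curated mutations had been given unfiltered calls from another pipeline. In that case, one false substitution recurring in a particular context can account for most of the lost accuracy, and it pays to remove candidate classes one at a time.

Here the new genomes went through the training set's own laboratory process and curation, and only passing calls reached the model. There are no failed calls in the input to remove, and there is no gap between unfiltered and filtered performance to explain.

She should therefore request the records. She should first compare accuracy within each diagnosis, because a cohort rich in difficult tumour types will score lower overall even if nothing else has changed. She can then compare correct and incorrect cases by purity, mutation count and prior therapy. Low purity hides real mutations, and some treatments add mutations of their own. Each subgroup needs a confidence interval, since several will be small.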